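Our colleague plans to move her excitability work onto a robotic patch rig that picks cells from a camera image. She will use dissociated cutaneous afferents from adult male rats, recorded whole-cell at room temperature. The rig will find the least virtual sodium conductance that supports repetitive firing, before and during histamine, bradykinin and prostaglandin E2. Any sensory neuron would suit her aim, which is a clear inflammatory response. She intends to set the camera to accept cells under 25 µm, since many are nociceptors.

The diameter filter is the setting to change. However the pipette reaches the cell, these mediators cut the required conductance by roughly half to two-thirds in medium–large neurons, and by a third or less in small ones. Her filter would have the robot collect the very cells whose response is easily overlooked.

She should accept somata above 30 µm and retain those that fire transiently at baseline. About 40% will never fire repetitively at a tolerable conductance, so the queue needs spare cells.

The script should bring each cell to −65 mV, locate rheobase within 50 pA using 0.5 s steps, and increase a NaV1.3-like conductance until a 2 s step at rheobase gives more than three spikes. That conductance divided by capacitance is g*. With each mediator at 10 µM, it must reset the voltage and locate rheobase afresh before measuring again.

The output should be baseline g* minus treated g*. Cells that now fire repetitively unaided count as zero and stay in. With the filter and script revised, she should go ahead.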